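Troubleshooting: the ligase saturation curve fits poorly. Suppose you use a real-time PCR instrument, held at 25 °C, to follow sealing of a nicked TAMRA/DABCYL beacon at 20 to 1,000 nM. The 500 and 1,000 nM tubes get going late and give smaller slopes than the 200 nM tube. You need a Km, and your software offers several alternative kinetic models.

Check by gel before changing models. Beacon assays can lag and slow from approximately 300 nM even when unlabelled DNA causes no inhibition. An ordinary fit then underestimates Km and kcat, while an inhibition fit yields a misleading Ki.

Repeat the concentrations with quencher-free substrate and separate early samples on a urea gel. Calculate product as fraction ligated × substrate concentration, because the fraction drops with saturation alone. If product formation also slows, consider real inhibition. If it holds up, fit Michaelis–Menten below the affected tubes, here 20–200 nM, and report an apparent Km.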